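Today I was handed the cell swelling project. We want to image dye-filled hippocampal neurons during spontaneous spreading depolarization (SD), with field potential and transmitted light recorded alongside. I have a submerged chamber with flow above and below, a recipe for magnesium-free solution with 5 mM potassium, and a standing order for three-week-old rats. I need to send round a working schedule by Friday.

A schedule built on those rats would promise SD recordings that will probably never arrive. My instinct says that young tissue is excitable enough, but submerged rat slices in this solution give seizure-like events (SLEs) about three quarters of the time and hardly any SD, even in a chamber like mine.

The big decision, then, is to order mice. I must also keep the lower flow, however tempting it is to rest the slice on glass for steadier images. Losing it would take my expected SD yield from around 80% to around 20%. Oxygenation is the likely reason, though that is unproven.

If we have to keep rats, I can trigger SD with focal potassium, giving up spontaneous onset, or use a true interface chamber, which won't suit my immersion objective. Otherwise this becomes a project on SLEs.

I'll cut 350 μm horizontal slices and run them at 32°C and 5–7 mL/min. The electrode and imaging field belong in CA3, where SD usually begins, since CA1 would miss about half. Each slice gets a full hour, because I expect to wait some 35 minutes for anything to happen.

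Both events start with similar bursts, so I'll sort them by DC shift and optics. An SLE should be a train above 1 Hz lasting around 40 seconds, with a shift near −0.7 mV and a 2–4% brightening almost everywhere at once. SD should give about −3 mV and a 13–18% brightening that travels at 3–4 mm/min. I'll draw cutoffs from my own distributions and score both events in every slice, since slices with SD tend to have fewer SLEs.

These expectations come mainly from one laboratory, so week one is a pilot. If we try rats and see no SD, I'll run mouse slices as a positive control and report a 95% upper bound of about 3/n for n slices, noting that clustering by animal pushes it higher.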